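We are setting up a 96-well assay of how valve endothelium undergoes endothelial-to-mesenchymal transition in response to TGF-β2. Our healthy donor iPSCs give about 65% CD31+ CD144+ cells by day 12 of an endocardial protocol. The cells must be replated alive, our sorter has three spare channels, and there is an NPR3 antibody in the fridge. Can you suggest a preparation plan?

Leave NPR3 in the fridge, as it finds chamber endocardium and overlooks valve cells. You do need further selection, though, or vascular cells among that 65% will contribute to your dose response.

1. Assign spare channels to viability, LEPR and CLDN5, choosing surface-binding antibodies.
2. Prove that the CLDN5 reagent stains unfixed vascular cells.
3. From live CD144+ events, plate the LEPR+ CLDN5− endocardial subset, which includes valve cells. Keep CLDN5+ vascular cells out of those wells.

Support for this sort is still preliminary, so rehearse it once and check subtype genes by qPCR.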